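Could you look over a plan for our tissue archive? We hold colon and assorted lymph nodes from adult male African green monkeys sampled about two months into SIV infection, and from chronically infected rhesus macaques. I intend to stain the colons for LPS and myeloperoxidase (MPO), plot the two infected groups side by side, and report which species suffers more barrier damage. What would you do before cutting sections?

Every animal in your plan is infected, so you cannot tell what infection added. That matters because green monkey colon can start high. In one captive population of adult males, and possibly others, it stains as strongly before infection as that of some chronically infected rhesus, with a largely continuous lining and hardly any microbial staining in axillary nodes. Equal bars on your plot could represent quite different states of the gut.

1. Obtain uninfected colon from each species, preferably matched for colony, sex and age. This is the most valuable change you can make.
2. Stain all groups together with negative controls, keep the imaging constant and code the slides.
3. Measure percent positive area for LPS and MPO in 9–12 random lamina propria fields at 200×. Average by animal, then compare each infected group with its own uninfected group. A leak that predates infection will not show in this difference.
4. Stain for claudin-3 and assemble 3–4 stitched composites per animal at 100×. Calculate 100 times the unstained epithelial length divided by the total length.
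5. Pick out the axillary nodes and stain them, with the colons, for LPS-core and E. coli. Expect sparse E. coli in green monkeys and plenty in chronically infected rhesus, with firmer evidence for that contrast in nodes. Node LPS is high in only some infected rhesus, so its absence does not prove a sound barrier.

At your sampling time, green monkey colonic LPS remains high without a detectable increase in breaks or node LPS, and the brief first-week MPO rise is over. State the duration of infection for each group.

Judge damage from the three lines of evidence together, even if only some are abnormal. Order the uninfected blocks first, and replace your single plot with panels for change from baseline, epithelial breaks and spread.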